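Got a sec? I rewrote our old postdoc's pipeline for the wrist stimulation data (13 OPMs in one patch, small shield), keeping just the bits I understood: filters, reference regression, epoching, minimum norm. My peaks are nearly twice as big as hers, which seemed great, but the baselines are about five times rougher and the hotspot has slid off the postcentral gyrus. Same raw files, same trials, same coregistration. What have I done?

My bet is that you dropped a spatial projection, either homogeneous field correction or SSP from an empty-room recording. It removes interference shared across sensors that reference regression leaves behind. With 13 sensors in one patch, much of the brain's field looks shared too, so it also shrinks the peaks. Leaving it out would give you bigger peaks, much rougher baselines and residual interference that pulls the hotspot away. Twice the peak over five times the noise leaves you about 40% of her signal-to-noise ratio.

Search her code for hfc, proj, ssp, svd or pinv, or a line that multiplies the data by an identity matrix minus something built from sensor orientations. It could even be a simple subtraction of the mean across channels. Then run one file through both pipelines and compare after each stage. If I'm right, the difference between her traces and yours will consist of just one to three broad spatial patterns.

Restore the step where she had it, excluding bad channels first. Apply the same projection to the lead fields, or the sources will be biased, and recompute the noise covariance from the cleaned baselines. First-order homogeneous field correction takes your rank from 13 to 10, and the whitening needs to allow for that. MNE-Python handles this when the projectors are stored with the data, but won't know about a manual matrix multiplication.

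If there's no such step, compare filter cutoffs and baseline correction, since a wider passband can increase both sharp peaks and noise. Next check whether she fitted the regression after filtering or in short windows. If the sensor averages match and only the sources differ, look at noise covariance and regularisation, because too little regularisation also gives large, rough, wandering estimates.

Judge the repair by whether odd and even trials both put the 20 ms response on the postcentral gyrus. Expect your sensor peaks to shrink back to about the size of hers.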